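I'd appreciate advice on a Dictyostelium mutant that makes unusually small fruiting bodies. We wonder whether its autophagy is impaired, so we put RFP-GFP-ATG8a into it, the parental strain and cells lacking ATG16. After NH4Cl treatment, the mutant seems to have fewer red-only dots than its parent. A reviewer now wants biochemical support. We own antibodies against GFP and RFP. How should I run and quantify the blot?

Plan on scoring the joined RFP-GFP fragment. With this reporter, ATG8a can be removed without the fluorophores separating. The familiar free GFP readout could therefore be blank in all three strains, and you would wrongly tell the reviewer that they do not differ.

Give each strain 100 mM NH4Cl for two hours, then repeat, keeping untreated controls. This slows lysosomal digestion and lets the fragment build up. Retain 20–100 kDa on the blot. Allowing for your linkers, expect the whole fusion near 70 kDa and the fragment near 54 kDa, both detected by each of your antibodies.

On the anti-GFP image, subtract background and calculate fragment / (fragment + whole fusion). A lower value than in the identically treated parent would support your microscopy, even if the fold change differs.

The evidence for this pattern comes from only one reporter and treatment, so show that your fragment diminishes without ATG16. Look at 27 kDa as well, adding that signal to both parts of the ratio only if it is autophagy-dependent. Its absence does not mean the assay failed.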